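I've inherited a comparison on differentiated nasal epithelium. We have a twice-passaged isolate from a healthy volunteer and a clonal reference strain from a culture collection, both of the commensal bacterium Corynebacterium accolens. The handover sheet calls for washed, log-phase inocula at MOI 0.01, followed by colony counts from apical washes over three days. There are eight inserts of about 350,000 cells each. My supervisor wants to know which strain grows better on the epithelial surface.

The standard approach is one matched dose, and its weakness is that matching viable units can leave other stock contents unmatched. With a passaged virus, uncounted defective particles can enter cells alongside intact ones and depress growth even at 0.01. For that, I would want a dose series reaching 0.001.

But these are washed bacteria that multiply by division. They have no defective viral genomes competing for replication machinery inside a shared host cell, so I'll keep the single dose.

I'll grow both strains to the same phase and give four inserts per strain 3,500 colony-forming units each, which is 0.01 × 350,000. I'll plate the inocula to confirm delivery, then collect identical washes daily, dispersing clumps before plating. At the end I'll also count attached bacteria, since washes can miss them.

I'll compare log counts by strain and time, with insert as a random effect. A consistent gap before the plateau will count as a strain difference under these conditions.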